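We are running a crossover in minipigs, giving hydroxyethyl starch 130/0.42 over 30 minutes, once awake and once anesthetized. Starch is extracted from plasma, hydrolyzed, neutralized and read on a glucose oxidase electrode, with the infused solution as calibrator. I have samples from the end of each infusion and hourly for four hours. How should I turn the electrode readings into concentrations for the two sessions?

Your signal arises when the enzyme oxidizes unsubstituted glucose released from the starch. The share of such units falls in circulation, mostly during the infusion itself, so your calibration already reads low at the first draw. Run all hydrolysates, including calibrators, with o-toluidine, which also counts substituted units, and report those concentrations for both sessions. Anticipate values about 15–30% above the electrode's throughout the four hours, although the evidence is narrow and your paired readings must establish the actual gap. Never align the two methods on the end-of-infusion sample.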